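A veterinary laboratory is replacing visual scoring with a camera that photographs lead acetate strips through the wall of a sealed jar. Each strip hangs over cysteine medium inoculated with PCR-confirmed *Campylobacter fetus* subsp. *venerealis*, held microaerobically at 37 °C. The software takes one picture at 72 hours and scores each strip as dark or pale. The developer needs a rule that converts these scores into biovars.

A strip records only the H₂S released so far. Biovar venerealis leaves it pale because its cysteine transporter is partly deleted, but a slow intermedius culture gives the same picture.

Let p be the local proportion of intermedius, and m the fraction of those still pale when photographed. Pale intermedius cultures make up pm of all cultures. Assuming no false positives, pale venerealis cultures make up 1 − p. It follows that:

P(intermedius | pale) = pm/(pm + 1 − p).

At 72 hours, m is roughly 0.2. If p is 0.8, nearly half the pale strips therefore belong to intermedius. Waiting until five days cuts m to a few percent, but not to zero.

The software should therefore label pale strips "pending" at 72 hours and photograph them again on day five. Blackening in either image means intermedius if an uninoculated control remains pale. Cultures that never darken go to L-cysteine transporter PCR, where 714 bp means intermedius and 310 bp means venerealis.

These miss rates rest on little evidence, so estimate p and m by pairing your camera's scores with PCR.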